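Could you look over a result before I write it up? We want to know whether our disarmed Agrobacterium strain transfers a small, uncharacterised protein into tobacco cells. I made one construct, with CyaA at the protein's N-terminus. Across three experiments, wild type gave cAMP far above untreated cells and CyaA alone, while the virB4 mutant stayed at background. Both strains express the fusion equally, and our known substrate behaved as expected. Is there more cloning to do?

A hasty verdict from one construct can wrongly exclude a substrate, because some proteins are delivered efficiently only with CyaA on a particular end, however well they are expressed. That concern arises when the sole orientation tested is negative. Yours is reproducibly positive and loses its signal in the secretion mutant, so this placement plainly permits transfer. A negative from the reverse fusion would not overturn it. Skip further cloning and report that the data support secretion-dependent delivery, giving the orientation, controls and sampling time.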